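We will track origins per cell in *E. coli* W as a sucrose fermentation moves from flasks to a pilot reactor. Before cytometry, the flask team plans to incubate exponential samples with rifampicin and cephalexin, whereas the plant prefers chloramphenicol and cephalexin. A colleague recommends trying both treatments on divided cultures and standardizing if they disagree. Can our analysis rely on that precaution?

Without it, a drug difference could pass for a scale effect. Chloramphenicol counts can exceed rifampicin counts by roughly a quarter in AS19 and MG1655, even with clean histograms. Findings vary by laboratory, and W may behave differently.

We will therefore split three cultures at each scale between the treatments and compare mean chromosomes per cell. Standardizing removes the drug mismatch, though it cannot certify absolute counts. Unless the means agree within replicate variation, both teams will use and report one drug that completes runout at every scale, trying rifampicin first.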